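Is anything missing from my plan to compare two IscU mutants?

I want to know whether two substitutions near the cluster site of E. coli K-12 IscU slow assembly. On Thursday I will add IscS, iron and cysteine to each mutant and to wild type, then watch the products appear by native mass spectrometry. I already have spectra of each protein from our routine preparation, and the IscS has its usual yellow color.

Best answer: If your routine uses ammonium acetate, change it. Acetate inhibits IscS-driven assembly, and sluggish sulfur delivery could make all three scaffolds look alike. Yellow color shows retained cofactor without proving activity. Use deoxygenated 200 mM ammonium formate, pH 8.0.

Because formate is itself partly inhibitory, spend Wednesday following each reaction anaerobically at 456 nm in both formate and 50 mM Tris, 150 mM NaCl, pH 8.0. Compare initial slopes at equal protein concentrations, and confirm that the mutants rank alike in both before trusting Thursday's kinetics.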